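At a repaired DNA break in yeast, fresh histones are laid down, yet the acetyl mark that identifies them hardly rises. Enzymes probably strip it off almost at once. So a process can be busy while its product stays scarce, because what we see depends on how long the product remains.

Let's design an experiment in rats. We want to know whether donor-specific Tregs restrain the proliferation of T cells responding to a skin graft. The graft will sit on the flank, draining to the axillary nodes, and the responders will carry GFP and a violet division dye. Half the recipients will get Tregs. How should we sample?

Our product also needn't stay where it is made, and wherever it disappears faster, production will look weaker. Think of the node as the break and divided cells as the mark. If they leave control nodes sooner, controls will look sluggish and the Tregs useless.

In mouse encephalitis, antigen-specific Tregs appear both to restrain responders and to hold them in the node, which even on day 3 can contain more of them, further divided. In grafted rats, that is a suspicion to check.

An erased mark is gone, but our cells can be followed. Run a responder-only pilot to find the days spanning first division, arrival in the spleen and falling node counts. Then harvest three to five rats per group on consecutive days. Judge suppression from absolute counts and dye profiles in node, spleen and graft together. Retention should show as extra divided cells in the node and fewer beyond it.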